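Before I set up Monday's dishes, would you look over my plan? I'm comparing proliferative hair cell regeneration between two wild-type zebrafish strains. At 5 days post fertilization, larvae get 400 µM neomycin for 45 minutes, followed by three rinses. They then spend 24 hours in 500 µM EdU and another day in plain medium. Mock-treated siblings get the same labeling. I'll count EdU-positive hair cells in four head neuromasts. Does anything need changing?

Your schedule is fine. Starting EdU at washout becomes risky when damage lasts about a day, because precursors can probably finish replicating their DNA while still in the drug. Your exposure ends after 45 minutes, so the proliferative peak, roughly 12 to 21 hours after injury, falls well inside your pulse.

Add EdU after the rinses as planned. Score the same four neuromasts in every fish, average per larva, and confirm that neomycin raises labeling above the mock-treated level. Then compare that increase between the strains.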